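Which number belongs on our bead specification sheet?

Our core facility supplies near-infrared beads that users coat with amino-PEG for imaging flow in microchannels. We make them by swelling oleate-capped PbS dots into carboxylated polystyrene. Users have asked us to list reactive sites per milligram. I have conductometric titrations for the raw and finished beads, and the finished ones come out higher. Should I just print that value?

Titration counts whatever protons can reach, which includes groups that an amine could never couple to. Oleate-capped dots tend to lodge at the bead surface, apparently adding such groups while masking useful carboxyls. Your higher reading could thus hide a loss of around two-thirds of the reactive sites, which also rules out quoting the raw beads. That size is not established for PbS, so check it this way.

Take replicate 5 mg aliquots of finished, raw and solvent-only swollen beads, plus no-EDC controls. Activate them for an hour using excess EDC/sulfo-NHS in MES (pH 5). Couple the cleavable reporter N-APPA overnight in phosphate (pH 8), checking that extra reporter adds nothing. After washing, release its chromophore with 4 mM TCEP for 45 minutes. Spin out the beads, rinse twice and read the combined liquid at 343 nm against a blank.

Sites in nmol/mg equal 10⁶ × absorbance × volume in mL, divided by (8,000 × path in cm × bead mass in mg). Print the finished beads' figure, and tell users that it is a maximum for PEG.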